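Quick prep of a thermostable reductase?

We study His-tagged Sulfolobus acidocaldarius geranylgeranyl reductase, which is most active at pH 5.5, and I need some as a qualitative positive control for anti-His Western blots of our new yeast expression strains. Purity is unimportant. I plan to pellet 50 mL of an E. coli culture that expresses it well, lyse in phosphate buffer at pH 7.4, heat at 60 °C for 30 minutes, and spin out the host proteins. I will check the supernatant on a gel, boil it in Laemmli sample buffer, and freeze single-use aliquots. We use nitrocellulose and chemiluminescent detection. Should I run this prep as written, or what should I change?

What has to reach your blot is a polypeptide of the right size with its His tag attached, so it helps to follow that from the pellet onwards. A well-expressing 50 mL culture should contain far more than you need, since a lane requires only nanograms. Lysis at pH 7.4 takes the enzyme away from its activity optimum, but that optimum describes catalysis and does not imply instability near neutrality. Losing activity or some bound flavin would make no difference to the antibody.

The heating and spin are where you could throw the protein away. Sulfolobus acidocaldarius grows at around 75 to 80 °C, so its reductase should stay folded at 60 °C, and phosphate holds its pH well on warming. Some enzyme may go down with aggregated host protein or, given its lipid substrates, with membrane fragments. However, you can afford to lose most of it, and your gel examines exactly the fraction you intend to keep.

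In the supernatant, surviving host proteases could clip the exposed tag, which a stained gel might not reveal. Yet heating disables many of them, boiling in SDS deals with the rest, and even a modest intact fraction would give a strong signal. Leftover E. coli proteins are harmless in a qualitative control dominated by tagged protein.

Thermostable proteins sometimes resist unfolding, but boiling in reducing Laemmli buffer should be sufficient, and single-use aliquots avoid repeated thawing and heating. From there, a soluble protein of roughly 50 kDa should transfer to nitrocellulose and be detected routinely. The gel you already plan will also give you a sense of how much to load.

Run the prep as written. I am confident it will give you ample positive control for your anti-His blots, and I see nothing that needs changing.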